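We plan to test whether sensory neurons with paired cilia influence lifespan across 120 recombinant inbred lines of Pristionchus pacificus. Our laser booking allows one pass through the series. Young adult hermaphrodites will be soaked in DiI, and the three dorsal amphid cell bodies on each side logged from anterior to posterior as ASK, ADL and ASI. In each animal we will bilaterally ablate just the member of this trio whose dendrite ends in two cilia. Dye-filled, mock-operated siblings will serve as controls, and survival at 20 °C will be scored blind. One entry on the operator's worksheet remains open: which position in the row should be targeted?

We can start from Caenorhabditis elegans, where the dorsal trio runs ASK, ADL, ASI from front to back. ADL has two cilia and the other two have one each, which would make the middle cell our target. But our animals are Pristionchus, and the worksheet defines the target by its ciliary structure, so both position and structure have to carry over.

Neither is guaranteed. Endings can change between species, and so can the set of cells that takes up dye, even if we still see three in a row. No argument from the worksheet can tell us whether either has happened. It is known only from direct examination of P. pacificus that its dorsal DiI trio is most likely ADF, ASK, ADL from front to back, with two cilia on the first cell and one on each of the others, while ASI stays unstained.

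The operator should target the anterior cell bilaterally, and we should replace the logged names, treating the new ones as probable homologies. Following the C. elegans map risks killing the singly ciliated ASK throughout our only pass, an error that mock operations and blind scoring would not expose.

Since the detailed anatomy comes from few specimens, we will first stain a handful of adults carrying the Ppa-odr-7 reporter, which marks ADF and the more ventral AWC. The anterior cell of the row should carry the label, and its dendrite should end in a swollen base bearing paired cilia.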